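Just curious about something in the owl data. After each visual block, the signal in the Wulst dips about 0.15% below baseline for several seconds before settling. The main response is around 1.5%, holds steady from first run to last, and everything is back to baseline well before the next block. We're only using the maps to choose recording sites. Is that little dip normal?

Yes, that looks like the ordinary post-stimulus undershoot, a familiar feature of BOLD responses. A dip about a tenth the size of the main response, lasting several seconds, is unremarkable. Its origin is still debated, but it probably reflects some mix of briefly reduced neural activity and blood flow, along with slower recovery of blood volume and oxygen use.

Since your response is stable across runs and everything settles before the next block, there's no reason to change the timing or correct for it. If you're using a double-gamma response function, it already allows for an undershoot, and if you aren't, a dip this small is unlikely to move your peaks.

Go ahead and choose sites from the positive response, favoring spots that show up run after run. When you do, overlay the peaks on the mean functional image and the anatomical scan. The strongest gradient-echo BOLD voxels can sit on draining veins at the surface, so aim for the center of a reproducible patch within the Wulst, and take your coordinates from the anatomical scan, which is less distorted.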